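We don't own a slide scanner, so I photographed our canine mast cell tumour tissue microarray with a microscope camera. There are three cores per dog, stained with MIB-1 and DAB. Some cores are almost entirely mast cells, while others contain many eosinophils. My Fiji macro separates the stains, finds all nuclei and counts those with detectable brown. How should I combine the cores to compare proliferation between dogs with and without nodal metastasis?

Revise the macro before pooling anything. Detectable brown often includes a nonspecific blush on granulocytes, whichever instrument takes the picture. An eosinophil-rich core can therefore score too high, even per unit area, where you might have expected dilution.

Make sure that illumination, exposure and white balance were constant, and calibrate the pixel size. Have the macro read mean DAB from the middle of each nucleus and convert the 8-bit value using OD = log10(255/value). Try OD above 0.56 as the strong class. Your camera may need another limit, so the essential step is to overlay the selection on inflamed cores and adjust it until granulocytes are left out and unmistakably labelled tumour nuclei are kept.

For each dog, sum the strong nuclei across cores and divide by their summed tumour area in mm². Retain the fainter counts, since some represent real proliferation. Hand-count several cores, and see whether your conclusion holds after dropping markedly inflamed tumours. Enrichment for tumour cells is likely but unconfirmed, and co-staining for KIT and Ki-67 would test it.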